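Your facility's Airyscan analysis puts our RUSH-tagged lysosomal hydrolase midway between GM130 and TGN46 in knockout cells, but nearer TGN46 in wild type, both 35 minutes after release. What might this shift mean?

The likeliest meaning is that the hydrolase moves through the Golgi more slowly in the knockout. One time point can't establish that, though, because the position averages all the cargo present. Late ER exit would give the same shift, as would a stall in the middle cisternae. At 35 minutes, RUSH cargo may still be arriving from the ER, so separate cis and TGN pools could also read as midway. Faster loss from the TGN could also leave the remaining signal looking earlier.

A time course at 10, 20, 35, 60 and 90 minutes, measuring Golgi intensity as well as position, should separate these. Late ER exit shifts the whole curve later, slow transit flattens its slope, and a stall gives a plateau with retained signal even after the ER has emptied. Faster export empties the Golgi sooner. Add cycloheximide with the biotin and compare similar expression levels. Cargo may not build up in the TGN in every system, so check for two pools by looking for broadened profiles, with immunogold EM if it stays unclear.

The ruler itself may also have changed, since TGN46 cycles through endosomes and can redistribute in trafficking mutants. Check its pattern and distance from GM130 in the existing images, and use another reference, such as GalT, if they differ.

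If the shift holds across independent experiments, test whether re-expressing the gene rescues it and whether an ordinary secretory reporter is affected too. The shift alone doesn't show missorting, so look for reduced arrival in LAMP1 compartments and increased hydrolase in the medium after two to four hours.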